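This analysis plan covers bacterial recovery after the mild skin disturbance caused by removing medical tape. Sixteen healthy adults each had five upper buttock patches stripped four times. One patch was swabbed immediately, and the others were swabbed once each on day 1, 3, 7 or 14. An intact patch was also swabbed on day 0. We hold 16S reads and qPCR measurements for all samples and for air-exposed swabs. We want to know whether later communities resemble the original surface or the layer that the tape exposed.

The freshly stripped patch will serve as the baseline for the exposed layer.

Such a baseline fails when stripping removes nearly all the bacteria, which happens at about 15 strips on the upper buttock. The reads then mostly reflect contaminants, and a shallower reference is needed. Our patches received four strips, well within the populated layers, so the injury depth can also be the reference depth.

The analysis will proceed as follows.

1. We will compare each baseline's 16S load with the air-exposed swabs as routine quality control. Depth findings are mixed across laboratories, and tape and pressure matter, so the analyst should confirm this for every participant. Any baseline that does not exceed the blanks will be reported and excluded.
2. We will process all reads together, inspect the blanks for contaminant taxa, and build one abundance table and phylogenetic tree. The same filtering and normalization will apply to all samples.
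3. We will assign each participant two references, which are the intact day 0 swab and the swab taken immediately after four strips.
4. We will calculate weighted UniFrac distances from each follow-up to both references. Comparisons will stay within participants because differences between people outweigh those between depths.
5. We will plot both trajectories across days 1, 3, 7 and 14. At each visit, we will subtract the distance to the exposed layer from the distance to the surface. A positive value indicates greater resemblance to the exposed layer.
6. We will report the mean difference at each visit, with a confidence interval obtained by resampling participants.

Each patch was swabbed once, so earlier sampling did not disturb it. Intact skin was not sampled at follow-up, so we cannot estimate natural drift. A community that still differs from the surface on day 14 may simply need longer to return.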